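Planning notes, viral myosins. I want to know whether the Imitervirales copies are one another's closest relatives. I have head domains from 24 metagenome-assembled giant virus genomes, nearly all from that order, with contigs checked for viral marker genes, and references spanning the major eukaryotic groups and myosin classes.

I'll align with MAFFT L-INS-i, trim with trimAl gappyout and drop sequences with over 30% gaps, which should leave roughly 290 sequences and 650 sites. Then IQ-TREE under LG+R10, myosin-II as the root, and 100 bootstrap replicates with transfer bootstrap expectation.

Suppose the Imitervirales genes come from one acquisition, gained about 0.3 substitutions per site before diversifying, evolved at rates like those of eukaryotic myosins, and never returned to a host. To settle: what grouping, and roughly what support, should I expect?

If I follow the gene itself, it enters a virus once, accumulates changes, and passes them to every descendant. It never returns to a host, so no eukaryotic sequence belongs among those descendants. A stem of 0.3 substitutions per site across 650 sites represents roughly 200 substitutions, which is a lot of shared history for one branch.

Could trimming or the choice of program make or break that group? Those choices mainly move branches supported by a handful of sites. Gappyout removes gap-rich columns, largely variable loops, and the retained core will have changed more slowly. But even if only a third of my estimate survived, I would still have dozens of changes on the stem. Trimming would have to erase nearly all of them, which is implausible with most of the head domain retained.

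I also wonder whether life in a virus has overwritten that signal or drawn the sequences towards unrelated long branches. That would take marked acceleration or compositional bias. Here they evolve at ordinary myosin rates, and LG+R10 accommodates rate differences among sites, so I see little danger.

I therefore expect the retained Imitervirales myosins to form one clade, with transfer bootstrap support of roughly 0.95 to 1.0. That measure is forgiving of an occasional wandering sequence, but ordinary bootstrap support should also be high with this stem. The clade's eukaryotic sister group and some of its internal branches may be much less certain, and the few copies from other orders could fall elsewhere.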